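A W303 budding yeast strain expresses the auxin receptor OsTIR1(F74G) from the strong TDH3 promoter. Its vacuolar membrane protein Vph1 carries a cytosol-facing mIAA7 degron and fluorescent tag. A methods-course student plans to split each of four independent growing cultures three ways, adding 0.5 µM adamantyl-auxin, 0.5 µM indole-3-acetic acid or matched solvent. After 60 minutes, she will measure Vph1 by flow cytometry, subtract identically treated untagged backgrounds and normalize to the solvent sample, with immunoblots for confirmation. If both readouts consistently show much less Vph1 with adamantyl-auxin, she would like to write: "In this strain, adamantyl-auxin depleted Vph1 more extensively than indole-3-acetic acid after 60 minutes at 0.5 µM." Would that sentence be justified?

The sentence compares two compounds in one strain at one dose and time, so the issue is whether a lower signal could mean anything other than less Vph1.

The degron faces the cytosol, where OsTIR1 can reach it. The F74G pocket accommodates bulky auxins and responds poorly to indole-3-acetic acid, so the predicted difference is plausible. Strong receptor expression might cause some degradation without ligand, but all three samples share that starting level, and solvent normalization accounts for it. Differences in uptake or stability could contribute to the compounds' effects, but the sentence makes no claim about mechanism or affinity.

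Once ubiquitinated, Vph1 could be extracted and destroyed by the proteasome, or carried into the vacuole. In the vacuole, a resistant fluorescent tag might persist, which would understate depletion. The tag might instead be quenched, or the protein merely relocated, but neither would remove the full-length band from a blot. Partial proteolysis could leave an untagged remnant, yet this would still be a loss of intact Vph1, and complete digestion is not being claimed.

At the readout, fluorescence from either compound is removed by subtracting identically treated untagged cells. Altered growth is also an inadequate explanation, because an hour is less than one typical doubling, so dilution alone could not even halve the protein concentration. Finally, Vph1 can aggregate during blot preparation, but that would not explain a matching loss of fluorescence in intact cells.

The two readouts therefore cover each other's main weaknesses, and splitting four independent cultures provides properly paired replication. If both consistently show much less Vph1 with adamantyl-auxin, the sentence is justified as written, and the experiment should proceed as planned.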